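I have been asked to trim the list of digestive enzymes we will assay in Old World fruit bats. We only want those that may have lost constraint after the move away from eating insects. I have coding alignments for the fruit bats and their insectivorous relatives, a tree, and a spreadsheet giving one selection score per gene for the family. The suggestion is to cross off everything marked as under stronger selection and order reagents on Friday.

I can't cross anything off yet. A family-wide RELAX fit can give a significant K > 1, meaning intensification, because one lineage dominates, while another on the same diet has relaxed. I would be discarding exactly what we want.

I'll fix the major subclades first, then test each, internal branches included, against the same explicit insectivore reference, with the other fruit bats unlabelled. After correcting for multiple tests, any gene with a significant K < 1 in any subclade stays, and we assay those bats. Nonsignificant cases get marked unresolved.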